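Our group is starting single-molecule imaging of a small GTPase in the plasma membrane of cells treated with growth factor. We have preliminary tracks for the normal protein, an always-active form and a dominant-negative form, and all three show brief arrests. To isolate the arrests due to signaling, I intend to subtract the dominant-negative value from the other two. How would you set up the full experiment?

Use serum-starved or receptor-inhibited wild-type as your baseline, and track the GTPase's activator and effector alongside it. Arrests reflect binding to slow partners on either side of the pathway. A dominant-negative that stays attached to its activator can arrest more than the active form, so your subtraction could turn real signals negative. For KRAS after EGF, the activator SOS1 can be trapped around twice as much as the effector BRAF.

Film all proteins below one molecule/µm² at matched times around stimulation. With 33 ms frames, begin with a ten-frame track minimum and a five-frame stay within a 50 nm radius, adjusting for localization precision. Compare arrested time over tracked time with the rough prediction Σ pᵢfᵢ, where pᵢ is each free or bound state's share of time and fᵢ is its trapped fraction.

Not every lab sees this effect, so test for it. Frequent arrests with low GTP loading and two-color overlap with the activator point to upstream binding. Confirm the cause by depleting the activator.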